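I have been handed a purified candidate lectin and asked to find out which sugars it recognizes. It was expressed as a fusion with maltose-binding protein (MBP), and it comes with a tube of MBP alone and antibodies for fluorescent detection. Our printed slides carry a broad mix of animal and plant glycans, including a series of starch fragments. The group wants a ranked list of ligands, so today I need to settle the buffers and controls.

There are two sugar-binding proteins in this construct, and MBP will bind the starch fragments. My first thought is 10 mM maltose, about 10,000 times its Kd. But printed maltotriose and longer maltodextrins hold MBP more tightly, probably helped by avidity, so those spots could survive and pass for lectin specificity.

Competition scales as 1 + [competitor]/Kd. Maltotriose, at about 0.16 µM against 1 µM for maltose, gives me roughly six times the effect.

I will preincubate for 15 minutes in binding buffer with 10 mM maltotriose, keep that concentration through binding and any antibody step, and put 1 mM in every wash. The wash recipe is less well established, so I need to check it. Equimolar MBP alone should light the maltodextrins without competitor and leave them blank with it, using an antibody that recognizes ligand-bound MBP.

I will list only glycans positive in every replicate and negative in that blocked control. Maltotriose could also inhibit an α-glucan lectin, so excluding that specificity would mean changing or removing the tag.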